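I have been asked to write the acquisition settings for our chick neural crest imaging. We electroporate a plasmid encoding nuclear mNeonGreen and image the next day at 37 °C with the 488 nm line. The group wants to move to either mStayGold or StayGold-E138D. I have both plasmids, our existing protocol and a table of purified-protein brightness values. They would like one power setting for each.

A quick answer from that table would probably leave the nuclei underexposed. I would lower the laser for both proteins, yet the table says nothing about how much protein becomes and stays fluorescent in tissue. Shaving a little off the predicted gain would not protect me, as such estimates can still be twofold short on power.

My nearest guide is membrane-targeted, codon-optimised mRNA in day-old zebrafish. There mStayGold needs the same power as mNeonGreen, E138D needs about double, and mBaoJin also needs more. Their benefit is resistance to bleaching. I have a different species, fusion and temperature, so I must remeasure each one.

I will match promoters, tags and codon optimisation, and co-electroporate nuclear mScarlet3 at a fixed proportion to control for delivery. I will image three fields in about 20 embryos per construct at fixed settings, subtract laser-off backgrounds and average green/red within each embryo. Dividing each candidate's mean by mNeonGreen's gives B. Below saturation, my setting is our current power divided by B. I will check raw signal there, then compare fading from equal starting intensities.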